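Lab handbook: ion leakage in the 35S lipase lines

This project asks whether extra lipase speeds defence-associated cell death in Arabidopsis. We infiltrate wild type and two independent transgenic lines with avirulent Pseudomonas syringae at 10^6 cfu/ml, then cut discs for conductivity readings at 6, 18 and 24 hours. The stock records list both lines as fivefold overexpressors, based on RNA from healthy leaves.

Confirm overexpression in the infiltrated leaves, against infected wild type, at every conductivity time point. Stock records can overstate or understate it, because 35S output may decrease, persist or increase within a day. Labs disagree for unknown reasons, so test each line.

1. Divide each harvest between conductivity and expression assays, so that both describe the same tissue. Include 6 hours, since the onset of any change is unknown.
2. Sample untreated and time-matched mock leaves of all three genotypes to separate infection from handling.
3. Measure RNA and protein, because turnover can change independently of synthesis. Use assays that detect both native and transgenic lipase.
4. Normalise to references verified as stable during infection. Another 35S reporter might shift too.
5. Calculate retention = infected transgenic / mock transgenic, to see what infection changed.
6. Calculate overexpression = infected transgenic / infected wild type. This matters most, because native induction can erase a fivefold transcript lead.
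7. Claim overexpression only where and when it was confirmed. Elsewhere, normal leakage could reflect insufficient extra protein.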